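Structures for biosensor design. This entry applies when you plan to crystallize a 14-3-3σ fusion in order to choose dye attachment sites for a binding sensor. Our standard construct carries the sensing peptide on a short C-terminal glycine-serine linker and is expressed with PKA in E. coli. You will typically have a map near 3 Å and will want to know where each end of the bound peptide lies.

1. Calculate a map without peptide before choosing dye sites. Though the evidence is slight, an apparently phosphorylated linker serine can fill a neighboring groove in reverse, and a copied peptide model would then misplace your labels.

2. Display symmetry mates and inspect grooves individually. Tails often reach another dimer, and some pockets may hold just sulfate.

3. Count from the conserved C-terminal tryptophan, numbered zero, to the pocket. This ties the residue's identity to the folded domain.

4. Reject candidate n if its alpha carbon would be more than 3.8 × n Å from the tryptophan's. Shorter distances cannot reject later residues, because tethers loop.

5. In weak density, refine each candidate both ways with matching settings and compare omit maps, so that neither direction is favored.

6. For new constructs, substitute glycine or alanine for linker serines, retaining the length and the native threonine after the tryptophan. This is unproven but nearly free.

7. Choose dye sites from a groove where the intended motif traces forwards, and keep that construct.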